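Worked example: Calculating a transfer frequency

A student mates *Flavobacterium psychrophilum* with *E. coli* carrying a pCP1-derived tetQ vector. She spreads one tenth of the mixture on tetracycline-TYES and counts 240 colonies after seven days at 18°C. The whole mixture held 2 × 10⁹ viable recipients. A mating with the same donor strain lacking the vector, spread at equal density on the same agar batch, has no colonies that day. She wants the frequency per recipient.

A hasty verdict that these colonies are background would throw away a usable experiment. The worry has a real basis, because tetracycline-TYES can let hundreds of plasmid-free *F. psychrophilum* colonies through by days 6–7. When that happens, a mating with an empty donor produces colonies too, the count says nothing about transfer, and the best remedy is to replace tetQ with a gentamicin marker.

Here, however, the mating without the vector left its plate blank at the same density, on the same agar and after the same incubation. Tetracycline is holding back the recipients under her conditions. She has no reason to rebuild the vector or change the drug concentration.

She therefore proceeds as usual, restreaking some colonies beside the parent and confirming the plasmid by extraction. The frequency is (colonies × fraction confirmed) / (fraction plated × total viable recipients). If all her picks carry the vector, this is 240 / (0.1 × 2 × 10⁹), or 1.2 × 10⁻⁶ transconjugants per recipient.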